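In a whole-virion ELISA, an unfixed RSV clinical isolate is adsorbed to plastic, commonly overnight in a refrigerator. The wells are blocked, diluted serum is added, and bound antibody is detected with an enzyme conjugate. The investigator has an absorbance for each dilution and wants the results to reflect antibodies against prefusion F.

Absorbance arises from antibody binding whichever epitopes survive coating. Prefusion-specific signal therefore depends on antibody level, total F, and the share still prefusion. Many isolates are less stable at 4 °C than at 20 °C, and a refrigerated day can shrink that share with total F unchanged, mimicking weaker serum. Since the share also falls at 20 °C, both temperature and time need controlling. Start with one to two hours of coating at 20 °C and assay immediately. Plate-bound behavior is uncertain, so compare prefusion-specific and total F staining against fresh virus before accepting refrigeration.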